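At a glance, I'd have said that lactobacilli binding envelope-bearing virus particles only somewhat better than bare ones must carry a poor capture nanobody. That would be unfair. The bare particles can cling unusually well unaided, probably through sugar-binding proteins on the bacteria. A competing sugar lowers this background and lets capture stand out.

What I take from this reading is that a blank can generate signal, and that conditions can sometimes be found to quieten it.

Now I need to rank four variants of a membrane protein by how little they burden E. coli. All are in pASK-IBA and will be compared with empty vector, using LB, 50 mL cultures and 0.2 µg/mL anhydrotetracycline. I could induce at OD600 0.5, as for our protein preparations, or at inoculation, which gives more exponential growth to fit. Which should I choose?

Either way, my zero is a sample that undergoes the procedure, and anything the procedure does to it is taken off every score. The empty vector is my bare particle. Given anhydrotetracycline from the beginning, cells carrying it can grow slowly, although plasmid-free cells do not. The longer curve could thus make burdensome variants look as gentle as no insert at all.

There is no known mechanism here, so I have nothing to compete away. What quietens this blank is later induction, a fact I couldn't have deduced from the particles.

I'll choose 0.5, accepting that the shorter window may miss mild costs. Three cultures per plasmid will grow uninduced from 0.05, and at 0.5 each will be halved, for inducer or solvent. After seeing that the empty-vector curves superimpose, I'll rank the variants by doublings forfeited in the next two hours.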